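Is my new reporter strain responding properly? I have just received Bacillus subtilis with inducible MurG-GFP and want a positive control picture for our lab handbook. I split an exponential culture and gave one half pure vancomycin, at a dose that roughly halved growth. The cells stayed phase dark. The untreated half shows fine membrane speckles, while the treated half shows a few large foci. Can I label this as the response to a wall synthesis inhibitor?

Yes, you can. Large MurG foci are ambiguous when a compound might depolarize the cells, because depolarization with valinomycin clusters fluid membrane domains and MurG along with them. In that situation you would need to examine the remaining small foci and cytosolic signal, then test the mechanism independently. You added only vancomycin, whose binding to lipid II is already established, so there is no mechanism to work out. Photograph both halves with identical settings, note the dose, treatment time and culture density, and use the pair as your positive control.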